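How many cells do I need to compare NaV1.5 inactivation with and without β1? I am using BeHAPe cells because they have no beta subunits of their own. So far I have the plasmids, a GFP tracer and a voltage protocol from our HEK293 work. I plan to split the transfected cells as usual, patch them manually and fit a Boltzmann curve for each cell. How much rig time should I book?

Each curve comes from one isolated cell holding a gigaohm seal, so preparation sets your schedule. Fresh medium and trituration make BeHAPe cells bleb, which can prevent sealing altogether. Adding β1 does not cure this.

Start conditioned medium now. Grow the cells to confluence in IMDM with 10% serum, leave them another week, filter the medium at 0.22 µm and store it at 4°C.

Lift the cells with Versene 24 hours after transfection. Wash and resuspend them in conditioned medium, pass them straight through a 10 µm nylon mesh, and pipette as little as possible. Plate them sparsely in that medium across several 35 mm plastic dishes. Record 12–16 hours later, choosing smooth green cells and finishing each dish within about 30 minutes in bath solution.

This helps only partly, and the evidence is qualitative, from one laboratory. Run a pilot, allowing for one cell per dish. Use the scatter in midpoints to choose your sample size, then divide by usable cells per day to get your booking.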